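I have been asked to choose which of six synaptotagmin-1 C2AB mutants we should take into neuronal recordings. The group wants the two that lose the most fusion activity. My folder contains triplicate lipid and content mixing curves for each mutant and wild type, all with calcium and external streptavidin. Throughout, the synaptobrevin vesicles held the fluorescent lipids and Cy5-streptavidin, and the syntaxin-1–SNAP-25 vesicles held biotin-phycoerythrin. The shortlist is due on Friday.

A quick ranking by plateau height could send us after mutants that change the probe response more than they change fusion. With C2AB, both readouts can be strong in this labeling arrangement and much weaker in the opposite one. Dye transfer without fusion and repeated fusion by a few active vesicles are possible reasons, though neither is proven. I cannot assume that the effect is equal across mutants, so dividing by wild type may not cancel it.

I need two more batches: syntaxin-1–SNAP-25 vesicles with the lipid dyes and Cy5-streptavidin, and synaptobrevin vesicles with biotin-phycoerythrin. After checking that they match their counterparts in size, lipid concentration, protein incorporation and probe spectra, I will test wild type and every mutant in both arrangements side by side, using independent preparations.

I will tabulate the arrangements separately. A defect seen in both makes a stronger candidate. Wherever they disagree beyond preparation scatter, I will give no percentage of fusion lost, averaged or otherwise. Even where they agree, I need calibrated signals before attaching that number.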